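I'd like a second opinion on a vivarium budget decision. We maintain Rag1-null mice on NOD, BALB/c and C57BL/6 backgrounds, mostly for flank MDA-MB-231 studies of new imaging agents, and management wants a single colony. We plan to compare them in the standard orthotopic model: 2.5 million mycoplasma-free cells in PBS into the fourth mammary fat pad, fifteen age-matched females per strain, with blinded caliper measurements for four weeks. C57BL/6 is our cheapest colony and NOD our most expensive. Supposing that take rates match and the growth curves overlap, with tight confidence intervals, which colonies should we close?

Overlapping curves would point toward keeping C57BL/6, but I need to know why they overlapped. All three strains lack mature B and T cells, yet their innate defenses differ. NOD has weaker NK activity, lacks complement C5, and carries a SIRPα variant that binds human CD47 well, restraining macrophages. C57BL/6 lacks those advantages as a host, so a tie would be mildly surprising.

Noise or observer bias could hide a difference, but blinding and tight intervals make that unlikely. Mycoplasma and age are covered, and injecting in PBS removes any shelter from Matrigel.

That leaves the site. The comparison uses the mammary fat pad, while the colony mostly supplies flank studies. The fat pad offers breast cancer cells a supportive, vascular stroma, and 2.5 million cells is a generous inoculum. Enough cells could survive there in every strain to give the same curves. Under the flank skin, where establishment is generally harder, the same innate attack could mean delayed growth, failed takes or regression. The orthotopic tie could therefore be real and still select the wrong host. I can't say that C57BL/6 will fail in the flank, but I consider the risk substantial, and rebuilding a colony takes months.

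I would close none on that result alone. Move the planned comparison to the flank, using the dose, vehicle and duration of your actual imaging studies. If C57BL/6 matches there, close NOD and BALB/c. Otherwise, keep the cheapest strain that reliably produces usable flank tumors, which may well be NOD.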